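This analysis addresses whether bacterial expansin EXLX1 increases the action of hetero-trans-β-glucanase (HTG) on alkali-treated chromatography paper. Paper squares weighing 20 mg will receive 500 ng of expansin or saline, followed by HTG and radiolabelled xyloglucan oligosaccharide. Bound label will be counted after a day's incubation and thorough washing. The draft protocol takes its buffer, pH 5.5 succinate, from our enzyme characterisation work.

A quick run as drafted would probably report "no effect" even with active expansin, because stimulation is insignificant at HTG's optimum. It is typically strongest at pH 4.5 and moderate at 6–6.8. As evidence is limited, we will test pH 4.5, 5.5, 6 and 6.8 in triplicate. We will subtract inactive-HTG blanks, divide expansin counts by saline counts, and select the highest reproducible ratio with counts well above background. Every tube will include 0.33 mg/ml bovine serum albumin, which leaves true stimulation intact while guarding against nonspecific protein effects.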